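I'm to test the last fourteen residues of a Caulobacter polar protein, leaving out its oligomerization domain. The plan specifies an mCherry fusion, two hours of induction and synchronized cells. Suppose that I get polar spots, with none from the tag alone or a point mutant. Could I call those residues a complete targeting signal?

I'd be judging a tiny peptide through one much larger attachment, which could block contacts or make new ones. Secretion assays have this trouble: a bacterial protein can be delivered with a reporter at one end but hardly at all with it at the other, possibly through masking.

My risk is a false positive instead. In E. coli, mCherry seems to pair weakly enough to pass as monomeric, yet strongly enough to replace a deleted dimerization domain. Neither control would catch that. I can only suspect it in Caulobacter.

So I could claim only that the sequence is necessary for the spots. I'll compare monomeric superfolder GFP (V206K) with its dimerizing V206A and N149Y versions, at matched levels, with identical linkers and free-tag controls. If the monomeric fusion localizes, no added dimerizer is needed. If only the other two do, I'll report sufficiency when dimerized.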